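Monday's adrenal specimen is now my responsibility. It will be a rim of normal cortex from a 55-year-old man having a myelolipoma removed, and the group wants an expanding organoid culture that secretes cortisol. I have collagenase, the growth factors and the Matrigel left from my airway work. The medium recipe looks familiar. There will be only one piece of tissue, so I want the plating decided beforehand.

The familiar medium tempts me to make domes, but adult cortical cells form organoids by clustering together, and gel probably gets in their way. Once embedded, they are liable to grow adherently, leaving me few after passaging.

I will therefore omit the matrix and put roughly 30,000 cells into each well of a low-adhesion 24-well plate, keeping the floating aggregates whenever I feed. I will collect by passage three, before expansion fades. Since the supporting evidence is slim, I will track cells recovered per cell seeded to see whether this donor behaves as expected.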